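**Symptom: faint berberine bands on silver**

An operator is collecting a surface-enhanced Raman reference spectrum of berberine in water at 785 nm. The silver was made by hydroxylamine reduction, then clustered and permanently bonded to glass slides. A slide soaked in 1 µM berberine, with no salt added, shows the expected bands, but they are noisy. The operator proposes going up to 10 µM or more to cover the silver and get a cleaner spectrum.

**Likely cause:** The surface is only partly covered, and raising the concentration is a sound response.

More berberine is counterproductive when it has to aggregate a free suspension of this silver by itself. In that case the dose controls which clusters form. The signal peaks near 1 µM, disappears at 0.1 µM and is several times weaker at 10-100 µM, and the strength of the extinction band near 700 nm is a better guide than calculated coverage.

Here the clusters were formed and bonded to glass before they met the analyte. Berberine cannot assemble or disperse them, so it simply occupies existing sites. Expect the signal to rise and then level off as those sites fill.

**Remedy:**

1. Check the focus and wavenumber calibration with a silicon standard.
2. Record a slide soaked in water alone to identify background bands.
3. Prepare 1, 10 and 100 µM berberine in water.
4. Soak a fresh slide from the same batch in each solution, keeping the volume and time equal. Rinse and handle all the slides identically.
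5. Collect spectra from at least five spots on each slide, using the same laser power and exposure. Reduce the power if the bands change during repeated exposures or broad carbon bands appear.
6. Subtract the baseline, integrate 1242-1308 cm⁻¹ and average over the spots.
7. Choose the lowest concentration at which the area has levelled off, or the first that gives an adequately clean spectrum.
8. Record the reference at that concentration, averaging more scans if necessary, and note the soaking conditions with it.

**If the bands remain faint:** Try a longer soak, then a newly prepared slide, since tarnish or contamination can reduce enhancement. There is no need to search lower concentrations for an aggregation optimum on these slides.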